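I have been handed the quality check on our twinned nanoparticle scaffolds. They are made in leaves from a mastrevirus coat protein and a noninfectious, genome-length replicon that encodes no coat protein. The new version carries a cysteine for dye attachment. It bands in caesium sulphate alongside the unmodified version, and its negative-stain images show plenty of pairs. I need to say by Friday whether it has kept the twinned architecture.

I cannot just count pairs. With genome-length DNA, a protein unable to build the geminate interface may still make doubles, which are two distinct shells side by side. They band normally because density mainly reflects the protein-to-DNA ratio. I will set criteria on the unmodified particles, then score blind, accepting only pairs with a straight, full-width junction as geminate. Two rounded outlines make a double. Then I will compare geminates divided by geminates plus doubles plus singles between versions. The mutant evidence is thin, so my own images must decide.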